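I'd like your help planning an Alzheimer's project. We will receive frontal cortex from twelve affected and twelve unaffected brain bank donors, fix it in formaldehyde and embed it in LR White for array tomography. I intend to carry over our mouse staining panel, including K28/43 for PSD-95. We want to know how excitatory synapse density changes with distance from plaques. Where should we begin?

Begin with the clone. For unknown reasons, K28/43 gives no specific signal in autopsy cortex, so even unaffected donors would seem stripped of synapses. Stain donor and proven mouse sections together with K28/43, an independent PSD-95 antibody and anti-synapsin, looking for puncta beside synapsin across consecutive sections. If both PSD-95 antibodies fail, investigate preservation and processing. If only yours does, try its siblings K28/37, K28/74 and K28/77, which label autopsy cortex, on your donor blocks. Adopt one that passes for both groups before measuring around plaques.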